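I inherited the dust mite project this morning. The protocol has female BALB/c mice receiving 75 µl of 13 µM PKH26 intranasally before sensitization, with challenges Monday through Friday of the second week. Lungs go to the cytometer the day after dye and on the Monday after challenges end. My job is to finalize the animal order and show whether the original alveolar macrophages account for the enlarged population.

I should order mice for Tuesday and Friday of challenge week: four labeled and exposed per day, plus labeled saline and undyed exposed controls. Dendritic cells may carry dye then and look negative by Monday. Clean saline mice, monocytes or eosinophils would not warn me. I'll identify dendritic cells by low CD68 before viewing PKH26, and tighten my macrophage gates if they are positive. The peak isn't established, so one clear day won't settle it. If interstitial macrophages start out labeled, I'll record that as their baseline rather than blame my dosing.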